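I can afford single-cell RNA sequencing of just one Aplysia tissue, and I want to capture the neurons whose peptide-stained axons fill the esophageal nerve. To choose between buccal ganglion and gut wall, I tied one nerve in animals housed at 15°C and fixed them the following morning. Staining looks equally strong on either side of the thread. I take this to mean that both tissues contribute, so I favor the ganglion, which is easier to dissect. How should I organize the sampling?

Hold the sequencing order until you have repeated the surgery with a three-day survival. Even staining the next morning is what you could see if every cell body lay in the gut, so you risk spending the budget on the wrong tissue. Rapid transport does not guarantee a visible deposit at the thread. Origin shows up when the cut-off axons lose their staining, probably through degeneration, and even two days is too soon to rely on.

Tie one nerve firmly enough to sever its axons, spare its partner, and fix both with the ganglion attached at 72 hours. Judge the full length of each segment against the spared nerve. If the ganglion segment has paled, sample the gut. If the gut segment has paled, sample the ganglion. The other segment need not gain anything. If neither changes, extend the wait, as this timing is not established across peptides.

Before dissociating tissue, backfill toward the suspected source with biocytin and immunostain. Use several preparations, because small neurons fill poorly. Then collect the region containing double-labeled cells for sequencing.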